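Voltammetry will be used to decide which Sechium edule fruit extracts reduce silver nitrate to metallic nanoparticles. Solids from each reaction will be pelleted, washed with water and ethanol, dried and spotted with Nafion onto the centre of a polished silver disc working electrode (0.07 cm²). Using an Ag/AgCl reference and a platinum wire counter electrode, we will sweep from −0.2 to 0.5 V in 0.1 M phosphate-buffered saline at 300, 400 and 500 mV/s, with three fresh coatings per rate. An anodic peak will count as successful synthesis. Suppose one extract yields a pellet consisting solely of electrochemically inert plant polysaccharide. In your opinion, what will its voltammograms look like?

The voltammograms will show a substantial anodic peak even though the pellet contains no silver, and this extract would be wrongly scored as a successful synthesis. Expect oxidation to begin at roughly +0.05 to +0.1 V and peak somewhat above that, with a cathodic peak near or below 0 V if the sweep is reversed.

The signal comes from the working electrode itself. Phosphate-buffered saline contains abundant chloride, in which metallic silver oxidises to silver chloride well within the chosen window. This is the same reaction that silver nanoparticles would undergo, and the disc supplies a practically unlimited amount of metal. Nafion and polysaccharide may hinder chloride access where they sit, but a central spot leaves the surrounding silver exposed and is unlikely to seal even the area it covers.

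The current will grow with scan rate and should recur across all three fresh coatings, so neither feature would support nanoparticle formation. Subtracting a bare-disc trace would also be unreliable, because each coating changes the exposed area and hence a background that could dwarf the particle signal.

Replace the silver disc with glassy carbon, and run Nafion-only and extract-only coatings alongside a known silver nanoparticle sample. Start each sweep at a potential where any precipitated silver chloride is not first reduced to metal, and confirm positives by their plasmon band or by X-ray diffraction.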